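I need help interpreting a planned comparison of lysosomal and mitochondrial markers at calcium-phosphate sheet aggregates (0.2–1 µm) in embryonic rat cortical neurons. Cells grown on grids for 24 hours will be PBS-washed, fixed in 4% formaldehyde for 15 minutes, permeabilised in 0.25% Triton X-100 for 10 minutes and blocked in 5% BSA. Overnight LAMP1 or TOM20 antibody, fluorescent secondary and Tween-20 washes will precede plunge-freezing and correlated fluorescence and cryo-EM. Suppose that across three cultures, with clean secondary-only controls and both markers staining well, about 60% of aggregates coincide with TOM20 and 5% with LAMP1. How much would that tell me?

The first consideration is whether the aggregates seen after staining represent those in living cells. Formaldehyde does not fix mineral, and permeabilisation exposes it to hours of calcium-free washing. Small amorphous deposits could be lost, but sheet-like calcium phosphate is much less soluble in neutral phosphate buffer, and the scored aggregates are seen directly by cryo-EM. To turn a lysosomal majority into a twelvefold mitochondrial excess, processing would need to remove lysosomal deposits very selectively or create many mitochondrial ones. Neither is likely with buffered fixative and little added calcium. Comparing abundance and appearance with unfixed frozen grids would check this.

Chance overlap also deserves attention, because fluorescence resolution and registration error are comparable to the smaller aggregates. Mitochondria may cover more area than lysosomes, so the ratio should not be read as a twelvefold preference. Chance alone, however, would require TOM20 signal to cover about 60% of the relevant cell area. That could happen in a crowded soma, but is unlikely in the thin regions accessible to cryo-EM. Shifting aggregate positions within the cell outline in the same images would give the baseline.

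Finally, calcium phosphate can adsorb antibodies, and Triton can extract membrane proteins. Clean secondary-only controls and the low LAMP1 overlap argue against general adsorption, while good staining of both markers argues against loss of LAMP1 as the explanation.

The result would therefore be good evidence that a majority of the retained aggregates are associated with mitochondria or mitochondria-derived material, and that few lie in LAMP1-positive compartments. It would support a mitochondrial origin without proving it, and would leave at least 35% unassigned. Since Triton disrupts membranes and overlap cannot distinguish inside from alongside, tomography of unfixed cells showing sheets within double membranes or beside cristae would be the way to establish enclosure.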